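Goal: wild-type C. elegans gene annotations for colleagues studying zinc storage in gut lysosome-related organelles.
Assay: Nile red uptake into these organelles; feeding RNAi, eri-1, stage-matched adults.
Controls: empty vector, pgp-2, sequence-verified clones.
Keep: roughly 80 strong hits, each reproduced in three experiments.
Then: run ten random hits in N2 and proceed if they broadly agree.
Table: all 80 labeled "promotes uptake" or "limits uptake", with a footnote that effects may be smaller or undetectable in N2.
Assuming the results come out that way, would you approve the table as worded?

Three reproductions make chance hits unlikely, sequencing rules out mislabeled clones, and stage matching removes the obvious developmental explanation for altered staining. Nile red would be a poor measure of fat, but you are using it for the organelles where the fed dye accumulates, with pgp-2 as a suitable control. I would trust these as results in eri-1 animals.

Your colleagues, though, will read each row as a statement about that gene in wild type, and seventy rows will never have been tested there. The footnote assumes that eri-1 only strengthens knockdown, so that moving to N2 can shrink an effect but never change its direction. Yet ERI-1 is also needed to make a class of endogenous small RNAs, so the mutant has altered gene regulation of its own. Staining reflects a balance of feeding, transport, organelle formation and stress responses, and a knockdown could tip that balance differently in the two backgrounds. Even knockdown depth could matter, if partial depletion enlarges a compartment that severe depletion destroys. I would expect most hits to keep their direction, but a few reversals are a real risk, and those labels would be wrong in a way the footnote doesn't cover.

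Ten random hits cannot settle that. If eight of the eighty reversed, your sample would miss all eight about a third of the time, and broad agreement might well forgive catching one. Everything could therefore pass as planned while someone begins a zinc project from a backwards annotation. Meanwhile, the clones and assay are already in hand, so seventy more is a modest extension.

I wouldn't approve the table as worded. Run all eighty in N2 with your existing controls and replication, and assign the labels from those results. Where the direction agrees, keep the label. Where it reverses, give the N2 direction and flag the difference, and where N2 shows nothing, list the effect as observed only in eri-1.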